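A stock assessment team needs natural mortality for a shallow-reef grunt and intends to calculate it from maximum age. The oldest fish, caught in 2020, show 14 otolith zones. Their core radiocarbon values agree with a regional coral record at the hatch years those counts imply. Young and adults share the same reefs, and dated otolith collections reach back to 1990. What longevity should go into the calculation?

Start with how a core acquires its value. During the decline, local fish deposit carbonate with Δ14C = a − bt, where t is the date and b is positive. Suppose the coral follows a + d − bt. A core formed at T matches the coral at t when

a − bT = a + d − bt, so t = T + d/b.

Hence estimated age − true age = −d/b. A high coral makes undercounts look correct. Because d leaves R² unchanged, and can be positive even beside a river, it must be measured.

Archived adult edges provide material for which T is known. Analyse 25 to 30 from several sites across three decades, regress Δ14C on formation midpoint, and compare slope and level with the coral. Each core then gives T = (a − core Δ14C)/b. Subtract half the period sampled to obtain the hatch date, and average the discrepancy from the counts across fish, since single dates are imprecise.

If d/b were two years, longevity would be 16. Using 14 would inflate mortality, taken as inversely proportional to longevity, by about 14%.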